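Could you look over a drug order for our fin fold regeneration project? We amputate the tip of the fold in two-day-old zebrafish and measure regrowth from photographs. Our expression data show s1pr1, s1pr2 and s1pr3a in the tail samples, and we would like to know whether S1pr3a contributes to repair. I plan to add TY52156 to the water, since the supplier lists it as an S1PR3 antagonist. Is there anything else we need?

Choose your antagonist by testing which zebrafish receptors' overexpression phenotypes it rescues, because mammalian labels can mislead. In embryos, 100 µM TY52156 acts selectively on S1pr1, so you could credit the wrong receptor. At 50 µM, VPC23019 appears to block broadly, while JTE013 fails to rescue S1pr2 overexpression.

Inject each receptor's mRNA separately into one-cell embryos, apply drug or vehicle from 5.5 to 24 hours post fertilization, and compare the fractions affected. Accept a treatment only if it rescues S1pr3a alone. These assignments lack binding data, so confirm any regeneration effect genetically.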